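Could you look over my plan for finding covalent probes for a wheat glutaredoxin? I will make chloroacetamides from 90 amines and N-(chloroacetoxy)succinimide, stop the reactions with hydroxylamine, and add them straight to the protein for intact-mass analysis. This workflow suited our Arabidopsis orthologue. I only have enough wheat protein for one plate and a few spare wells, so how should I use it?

Reusing an orthologue's protocol is customary, but hydroxylamine can wipe out one protein's MS signal while leaving its relative's intact. Spend your spare wells first. Under screening conditions, expose the wheat protein separately to DMSO, hydroxylamine, and amine-free reactions with and without quenching, then compare absolute intensities. Keep the quench only if the signal holds. Otherwise omit it, provided the unquenched blank leaves mostly unmodified protein. If that blank is heavily acylated, reduce the ester or purify. Include reagent-only wells, discard compounds that attach repeatedly, and verify hits with purified material.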